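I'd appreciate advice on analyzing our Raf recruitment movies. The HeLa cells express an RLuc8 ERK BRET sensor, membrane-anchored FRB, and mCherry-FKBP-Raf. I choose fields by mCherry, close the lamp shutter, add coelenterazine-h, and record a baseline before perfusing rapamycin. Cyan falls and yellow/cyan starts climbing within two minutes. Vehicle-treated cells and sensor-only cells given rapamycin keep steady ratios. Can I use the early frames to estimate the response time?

Yes, keep those frames and analyze them normally. An early cyan drop needs extra scrutiny when cells containing RLuc8 and coelenterazine-h have just received light near 440 nm, as often happens during CRY2 activation. That exposure can briefly suppress emission and inflate the ratio. You trigger recruitment with a drug, and the shutter is closed before substrate arrives, so that cause is absent.

1. Subtract the background from each channel and divide yellow by cyan for every cell and frame.
2. Divide each trace by its mean baseline ratio.
3. Set time zero to the arrival of rapamycin in the chamber, allowing for the tubing delay.
4. Find when each cell reaches half of its maximum increase, and summarize those times across independent dishes.
5. Display both controls alongside the responses.

Falling cyan is expected when energy transfer increases, and your steady controls argue against effects of perfusion or of the drug on the sensor itself. Report the result as the sensor's response time after rapamycin arrival, which includes drug entry and Raf recruitment.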